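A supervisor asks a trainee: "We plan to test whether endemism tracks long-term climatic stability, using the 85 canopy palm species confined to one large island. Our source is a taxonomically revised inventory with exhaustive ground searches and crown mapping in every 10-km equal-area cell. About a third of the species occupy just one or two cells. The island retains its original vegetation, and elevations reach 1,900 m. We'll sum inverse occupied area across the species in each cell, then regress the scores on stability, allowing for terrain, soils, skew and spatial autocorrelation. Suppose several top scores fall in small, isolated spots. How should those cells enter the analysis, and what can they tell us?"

Inverse-area weighting gives every species the same total contribution, divided among its cells. A palm confined to one cell contributes a hundred times as much there as a palm occupying a hundred cells. With roughly 28 species in only one or two cells, sharp, isolated peaks are expected.

Such peaks would mislead if the small ranges were artificial. Patchy collecting can shrink apparent ranges, but every cell was searched exhaustively and its crowns mapped. Duplicate names can create false rarities, but the taxonomy has been revised. Clearance can leave remnants of widespread species, but the original vegetation remains. Nor does the study boundary truncate any range, since all 85 species are confined to the island.

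The processing has effects of its own. Gridding can split a tiny population between two cells, halving its weight in each, but its total contribution stays in the same neighbourhood. Summing makes the score reflect richness as well as restriction, which is appropriate provided it is read as the concentration of range-restricted diversity. A 10-km cell can also span considerable relief, so a peak might mark a summit habitat or unusual substrate, but terrain and soils are already in the model. The allowances for skew and spatial autocorrelation address the long tail and the dependence between neighbours. High-scoring cells may still be influential, yet removing or capping them would discard the very variation under study.

The cells should therefore enter as ordinary observations, and the analysis should proceed as planned, with little risk that the peaks are artefacts. They identify real concentrations of narrowly distributed palms. If they lie in unusually stable places after adjustment, they support the predicted association, and if they lie in unstable places, they count against it. The scores alone cannot say whether those species arose there or survived there after disappearing elsewhere.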